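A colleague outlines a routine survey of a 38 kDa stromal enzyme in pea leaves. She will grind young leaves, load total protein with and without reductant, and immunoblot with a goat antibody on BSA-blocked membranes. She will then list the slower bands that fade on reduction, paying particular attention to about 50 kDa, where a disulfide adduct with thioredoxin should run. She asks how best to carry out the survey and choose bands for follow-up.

The Rubisco large subunit (RbcL) dominates leaf extracts near 50 kDa, just where your adduct should run. On Arabidopsis activase blots, using gelatin-blocked PVDF and fluorescence, signal there strengthens without reductant, probably through nonspecific binding. Your system may or may not do this, so check before listing bands simply because they fade.

Divide one reductant-free extract, adding 2-mercaptoethanol to 2.1 M in one part and matching water to the other. Run them with empty lanes between, then overlay the blot on a total-protein stain. Mark any band on RbcL as provisional background.

For a band you care about, try an unrelated goat primary with the same secondary on a duplicate. The same reductant-sensitive band suggests background, but a blank does not clear yours. The deciding control is an unreduced knockout with equal RbcL, which may require working in another species. Full signal there is off-target, and partial signal may be a mixture.

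Follow up a band on RbcL as a thioredoxin adduct only after it disappears in the knockout and is independently shown to contain your enzyme.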